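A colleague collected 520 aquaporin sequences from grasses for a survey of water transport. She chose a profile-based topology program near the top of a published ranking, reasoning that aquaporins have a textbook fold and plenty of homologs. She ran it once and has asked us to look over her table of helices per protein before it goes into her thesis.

Picking a highly ranked program is customary, but rankings average over dissimilar proteins, whereas one mistake can repeat throughout these aquaporins. A good program can miscount half a family, and neither profiles nor a textbook fold prevents that. She should run several different algorithms on well-characterized members of each large subfamily, using her actual settings, and compare the fractions counted correctly. Experience varies between labs, and rankings can reverse, so her choice may yet pass. Her table should preferably use curated annotations, or a consensus in which experimental topology heavily outweighs predictions.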